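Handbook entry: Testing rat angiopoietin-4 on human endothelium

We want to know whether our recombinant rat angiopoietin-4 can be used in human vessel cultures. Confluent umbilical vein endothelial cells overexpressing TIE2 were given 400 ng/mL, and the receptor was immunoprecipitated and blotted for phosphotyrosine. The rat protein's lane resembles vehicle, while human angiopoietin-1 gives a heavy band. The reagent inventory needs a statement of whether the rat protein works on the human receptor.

Image the junctions before recording a species restriction. A weak agonist may phosphorylate only a little TIE2 at cell-cell contacts, which the blot averages with all the remaining receptor.

1. Grow confluent coverslips, because the readout requires contacts.
2. Apply doses around 400 ng/mL for one hour. Include vehicle for baseline, angiopoietin-1 for activation, and angiopoietin-2 for recruitment with little activation.
3. Fix and stain total TIE2, phospho-TIE2 (Tyr992) and nuclei. Keep imaging settings identical and unsaturated so intensities are comparable.
4. Outline several hundred randomly chosen junctions per condition with the phospho channel hidden, to avoid favoring bright ones.
5. **Subtract background, then divide phospho-TIE2 by total TIE2 within each outline.** This distinguishes activation from receptor accumulation.
6. Run at least three independent experiments as your replicates, and verify staining specificity by TIE2 knockdown.

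Record a reproducible rise over vehicle as weak, junction-localized agonism. Enter "inactive under these conditions" only if imaging is also negative and the controls worked. Note cells, lot and dose, since few ligands have been examined this way.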